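To make hydrogen with light, chemists can use charged dyes that work only when clumped together. They supply electrons with a large excess of ascorbate. Yet this helper can dissolve the clumps and stop production, probably by displacing the oppositely charged ions that hold them together.

Yeast growers meet a similar surprise when they add citrate-phosphate buffer to stop cultures from acidifying. Near neutral pH, even moderate amounts cause a long delay before growth, and the reason is unknown. The mechanisms may be unrelated, but each time a bulk additive does more than its assigned job.

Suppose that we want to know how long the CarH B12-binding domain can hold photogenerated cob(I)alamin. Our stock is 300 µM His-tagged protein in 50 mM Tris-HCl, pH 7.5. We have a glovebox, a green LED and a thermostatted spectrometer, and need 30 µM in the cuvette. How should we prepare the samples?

Ask what will surround the protein in bulk, because sheer numbers can make a weak interaction count. Our counterpart to the ascorbate and the yeast buffer is Tris, arriving with the stock. Unlike them, it speeds something up, which you could not have deduced: bound Co(I) turns into Co(II) faster in Tris than in phosphate. Whether Tris itself reacts is unresolved, but keeping it would make the protein seem a poorer guardian than it is.

So use 50 mM sodium phosphate and 100 mM NaCl at pH 7.5. Get there by thorough buffer exchange, since your tenfold dilution would leave 5 mM Tris. The yeast should remind you that a remedy needs checking too, and phosphate is only presumed more inert. Follow 388 nm in a second buffer as well, with pH, ionic strength, temperature, degassing and illumination matched, and quote the phosphate lifetime as a minimum.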